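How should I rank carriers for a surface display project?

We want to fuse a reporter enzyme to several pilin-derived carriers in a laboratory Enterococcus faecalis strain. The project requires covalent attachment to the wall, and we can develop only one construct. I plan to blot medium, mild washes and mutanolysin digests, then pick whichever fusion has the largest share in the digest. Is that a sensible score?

That score could select a carrier that is never anchored. In exponential-phase E. faecalis OG1RF lacking both sortases, the mostly monomeric pilin EbpC stays out of the medium, withstands mild SDS and LiCl, and is released by mutanolysin. It would score very well. Your fusions may behave differently, but this is reason to check each before ranking them.

1. Express every candidate in both the parent and a derivative lacking all sortases. Your choice rests on this comparison. Removing just the housekeeping enzyme can leave a pilus sortase working. Alternatively, mutate each carrier's sorting motif, which tests dependence on that motif.
2. Grow each pair together and retain the medium. Treat separate cell samples with plain buffer, 0.5% SDS (90 minutes, 25 °C), 1 M LiCl (one hour, 42 °C), or mutanolysin in 0.5 M sucrose plus protease inhibitors.
3. Put all of a pair's fractions on the same blot, with equal values of optical density × culture volume per lane.
4. Confirm that a known extractable protein appears in the washes. Check a cytoplasmic marker too, and resolve any lysis before scoring.
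5. Shortlist fusions that shift into the medium or washes in the mutant. Don't reject one because a strong digest band remains, since the shift still supports sortase-dependent or motif-dependent anchoring.

A fusion that resists washing equally in both backgrounds can be called only tightly cell-associated and released by digestion. To pursue it as a covalent carrier, first see whether it remains on purified walls boiled in SDS. Proving the bond for any candidate requires chemistry, for example finding the peptidoglycan-linked peptide by mass spectrometry.

Choose your carrier from those that shift, using wash-resistant yield in the parent to rank that shortlist.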